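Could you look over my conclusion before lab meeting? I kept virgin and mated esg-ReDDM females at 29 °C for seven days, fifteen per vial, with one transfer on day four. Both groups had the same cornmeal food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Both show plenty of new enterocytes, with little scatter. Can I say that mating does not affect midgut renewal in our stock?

Not yet, because week-old tracing should show little replacement in virgins. Their food can grow microbial slime, probably because no larvae churn it, and this stimulates renewal and can hide mating's effect. Inspect virgin vials daily for sticky film. If it appears, repeat with both groups on 3 g/L Nipagin, solvent matched and transferred every day or two, alongside your original conditions. That dose comes from experience, so confirm clean surfaces and normal survival and laying. If virgin renewal drops and a gap opens, husbandry probably caused your null.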